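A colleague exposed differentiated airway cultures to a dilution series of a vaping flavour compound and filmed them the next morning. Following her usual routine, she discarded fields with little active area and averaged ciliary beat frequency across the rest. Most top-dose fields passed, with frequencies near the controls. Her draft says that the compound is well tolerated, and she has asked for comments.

Largely dead epithelium can still yield substantial active area and a believable frequency, because both come from the same brightness fluctuations. Her filter therefore cannot support "well tolerated."

She should repeat the exposure and assay the filmed inserts with resazurin, expressing blank-subtracted signal as a percentage of blank-subtracted, same-donor vehicle signal. Low viability, corroborated by enzyme leakage, barrier collapse or cell loss, removes an insert from both curves and marks it as cytotoxic. A 50% boundary is only a starting proposal, which she should settle against pilot histology beforehand.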